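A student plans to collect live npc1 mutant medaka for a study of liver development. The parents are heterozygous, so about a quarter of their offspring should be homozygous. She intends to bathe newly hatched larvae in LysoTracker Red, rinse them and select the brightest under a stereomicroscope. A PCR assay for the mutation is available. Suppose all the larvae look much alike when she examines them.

Question 1. Would that show that the dye cannot identify her mutants?

No. In 3-day-old npc1 hg37 zebrafish, mutants are also hard to distinguish just after staining. Yet after 2 hours in dye-free water, their olfactory placodes remain bright while those of siblings do not, and selecting on this yields nearly all mutants. A poor early contrast can precede a useful later one.

Question 2. What should she try first?

She should stain for 1 hour in the dark at 1:1000, rinse three times and wash out for 2 hours. That interval comes from zebrafish and is an untested starting point for medaka.

Question 3. How should she choose her sorting rule?

She should score the placodes of individually housed larvae from one clutch immediately and at 2 hours, then genotype both bright and dim animals. If medaka behave like zebrafish, the later score will match genotype better. She should adopt the time that separates the genotypes best, and supply the liver study by PCR until she has an interval that works.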